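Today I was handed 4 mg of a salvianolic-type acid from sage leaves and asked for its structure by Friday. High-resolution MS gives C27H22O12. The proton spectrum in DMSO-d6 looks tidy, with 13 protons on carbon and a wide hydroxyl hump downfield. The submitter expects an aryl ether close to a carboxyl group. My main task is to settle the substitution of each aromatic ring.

Subtracting 13 from 22 leaves nine hydrogens, and I must not simply call them all OH. Aromatic and oxymethine signals in this family can broaden beyond detection in an otherwise sharp spectrum, which would make me draw too many substituents. I have at least 13 C–H protons.

First I will check that every coupling has a partner. Then comes the essential experiment: I will put a few microlitres of D2O into that tube and integrate again against a sharp one-proton signal. The hump should go, but I care most about anything new, however broad. The precedent is slim, so I cannot predict how many peaks, if any, I will gain.

Room-temperature carbon data cannot settle this, since carbons can disappear as well. If gaps remain, I will run HSQC and HMBC at about 328 K and take carbon shifts from the cross-peaks. Methanol-d4 and acetone-d6 are my fallbacks. I will draw the rings once the C–H and exchangeable protons add up to 22.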